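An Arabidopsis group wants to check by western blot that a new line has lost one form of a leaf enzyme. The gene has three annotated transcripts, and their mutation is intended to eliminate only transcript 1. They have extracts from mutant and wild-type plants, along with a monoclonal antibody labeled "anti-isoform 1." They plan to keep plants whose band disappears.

1. What could quick scoring get wrong? It could discard good mutants, because another transcript may encode an identical protein or share the part of the tail that the antibody binds.

2. How should they predict which products react? They should translate all three transcripts, combine identical products, and compare each with the immunogen's entire length. Full matches should react, and partial matches require testing as separately expressed, tagged proteins.

3. When is band loss a suitable criterion? It is suitable when no other recognized isoform in leaves runs at that position.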